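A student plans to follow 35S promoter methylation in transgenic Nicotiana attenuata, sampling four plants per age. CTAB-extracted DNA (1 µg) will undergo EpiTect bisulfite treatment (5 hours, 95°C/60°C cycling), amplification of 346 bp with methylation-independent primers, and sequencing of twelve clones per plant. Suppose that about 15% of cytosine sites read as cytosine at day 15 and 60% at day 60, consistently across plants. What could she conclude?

I'll follow a promoter cytosine from the plant to the sequence. CTAB extraction preserves its methyl group and has no strong preference for methylated DNA. In bisulfite, an unmethylated cytosine should become uracil, but it could survive if the DNA stays double-stranded or carries contaminants, and would then read as methylated. One microgram is within the kit's range, and the repeated 95°C steps reopen the strands, so I'd expect roughly 1% or less to escape. That could slightly inflate the 15%. To create the whole rise, though, about half the unmethylated cytosines would have to escape in every older plant while the young samples converted well. Older leaves can yield dirtier DNA, but failure on that scale is unlikely.

Next, much of the DNA breaks and is left behind, and PCR and cloning sample the survivors. Could they be unrepresentative? A 346 bp target is a reasonable length, and methylation-independent primers limit selection. Some amplification bias may remain, but it would act at both ages and could hardly generate a consistent fourfold difference from identical starting pools. Finally, each surviving methylcytosine reads as C and each uracil as T, across 48 clones per age.

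I'd conclude that methylation of this 35S region rises substantially in the sampled tissue between days 15 and 60, from about 15% to about 60% of cytosines. She can break that down into CG, CHG and CHH contexts. The rise is consistent with progressive transgene silencing, although showing silencing would require expression measurements.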